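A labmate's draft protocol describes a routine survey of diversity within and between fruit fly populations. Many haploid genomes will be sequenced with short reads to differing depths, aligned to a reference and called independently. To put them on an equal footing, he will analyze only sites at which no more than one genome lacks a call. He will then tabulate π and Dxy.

In data like these, sites that go uncalled in some genomes are more often variable than sites called throughout. His rule will therefore lose variation, even with its allowance of one missing call. Tightening it would be worse, since requiring every member of a large panel removes most variation and leaves each genome closest to the reference, all while making depth seem less influential.

I would revise the protocol to mask each genome independently and score every pair as differences per mutually called site, with invariant sites in the denominator. He should chart distance within populations and distance to the reference against depth, both under his rule and without it. A drop in either is grounds to delete the rule, whatever happens to the slope.

Unequal depth still needs attention, because shallow genomes understate distances. He can handle it by choosing genomes deep enough to lie on the gentle part of the unfiltered curve. He should replot that subset, compare its residual depth effect with his population contrasts, and tabulate π and Dxy from it without a completeness requirement.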